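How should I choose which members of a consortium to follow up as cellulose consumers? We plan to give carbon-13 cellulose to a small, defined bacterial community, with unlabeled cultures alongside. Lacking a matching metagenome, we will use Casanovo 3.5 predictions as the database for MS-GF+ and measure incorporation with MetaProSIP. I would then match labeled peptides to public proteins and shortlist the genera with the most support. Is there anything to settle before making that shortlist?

Best answer: Restrict the database to Casanovo predictions scoring above 0.99 before you search. Your shortlist depends on which sequence is credited with each labeled spectrum, and the search decides that.

It is tempting to keep most predictions and trust false discovery control. But in a mock community containing carbon-13-labeled E. coli, same-mass variants in a permissive database outscore reference peptides and capture their spectra. The variants are likely, though not proven, to be sequencing mistakes. A captured spectrum can still register as labeled, so the total may look healthy while the organism loses supporting evidence. In that system, 0.99 gives roughly a tenth more labeled reference-matching peptides than 0.95, even though some drop out. A small defined consortium is similar enough to start with the same cutoff.

Here is the order of work.

1. Generate predictions from the unlabeled cultures. Use material with no more than 5% carbon-13, because de novo sequencing fails at 25–99%.
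2. Write only the predictions above 0.99 to the database.
3. Run MS-GF+ against it, controlling the spectrum-level false discovery rate at 1%.
4. Use MetaProSIP to determine which identified peptides carry label.
5. Match those peptides to known proteins, and tally the ones that distinguish a genus. Peptides shared among your genera cannot tell you which one took up the carbon.

Do not postpone the filter until the taxonomy stage. When only top matches are stored, throwing out a variant cannot bring back the peptide it displaced, and rescoring is an unproven remedy. Changing the cutoff means repeating the search.

If you obtain matching genomes, search a database derived from them too, since each kind of database finds peptides the other misses. For now, draw up your shortlist from the search against predictions above 0.99.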